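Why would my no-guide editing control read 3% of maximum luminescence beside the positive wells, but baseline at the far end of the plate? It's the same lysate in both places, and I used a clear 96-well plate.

It's almost certainly optical crosstalk. Clear plastic carries light from bright wells into their neighbours, and 3% is quite plausible. Since the same lysate reads at baseline farther away, that distant reading is your best estimate of the true no-guide background.

For the next run:

1. Use a solid white, opaque plate, which cuts crosstalk and increases signal. Black plates reduce crosstalk further if you have signal to spare.
2. Leave an empty column between the positives and your controls or weak samples.
3. Select the correct plate type in the reader, optimise the read height and use the crosstalk aperture if it has one.
4. Put a buffer-plus-substrate blank beside a positive well and another far away to check that they agree.

For a quick confirmation, read an empty well next to a glowing positive in the clear plate. Any signal above background there must be stray light. If the empty well is dark but the adjacent control stays high, suspect splashing or carryover, and load the controls first with fresh tips.

If you only have clear plates, space the samples several wells apart, or read the controls before adding substrate to the positives. Don't subtract a flat 3% from the existing data, because the spill depends on each well's neighbours. Reread any weak samples that sat beside bright ones using leftover lysate.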